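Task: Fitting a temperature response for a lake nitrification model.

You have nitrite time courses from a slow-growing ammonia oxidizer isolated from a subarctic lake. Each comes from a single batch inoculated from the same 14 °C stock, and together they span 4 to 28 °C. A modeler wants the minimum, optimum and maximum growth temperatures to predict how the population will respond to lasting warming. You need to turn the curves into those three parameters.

Hold off on the fit until you know which rates persist. Cold-adapted ammonia oxidizers can grow fastest at first in warmth that later slows or stops them, and the decline can extend beyond a second passage. A good fit to first batches could therefore predict a thriving population at temperatures where it would fade.

1. Check the starting design. You need triplicates from one active culture, day-zero nitrite readings, and 2–3 °C spacing near and above 14 °C. For new bottles, use 1 mM ammonium and a 20% inoculum taken at 600–700 µM nitrite.
2. Measure nitrite roughly twice a week in the warmth and every two to four weeks in the cold.
3. Regress ln(nitrite) on time over each bottle's exponential phase, and record its final nitrite. Earlier, lower plateaus at higher temperatures signal inhibition.
4. Run the decisive test by growing the apparent optimum, the temperatures on either side and a 14 °C reference for a minimum of three passages. Keep transfer nitrite and dilution fixed. Include any warmer temperature you intend to count as supporting growth.
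5. Plot rates against passage number. Drop temperatures where rate or final nitrite continues to slip against the reference, and keep transferring ambiguous ones.
6. Fit only settled rates. The optimum is the fastest stable temperature. It may also be the highest stable one tested, in which case tell the modeler that the maximum is only bracketed. Supply temporary activity as a separate dataset.

Schedule at least a year, because the minimum depends on the slowest bottles. Verify small nitrite increases with uninoculated controls and evaporation checks, and support growth at the extremes with cell counts.

Do not substitute a standard correction. The error could be several degrees, but the evidence is limited to one strain. If your own rates stay level through the transfers, the first-batch optimum is usable.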